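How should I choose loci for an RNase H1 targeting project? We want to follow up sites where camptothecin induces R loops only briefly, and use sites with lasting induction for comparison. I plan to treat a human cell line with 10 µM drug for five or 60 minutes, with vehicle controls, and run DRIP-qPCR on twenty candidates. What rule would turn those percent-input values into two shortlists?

Your shortlists depend on the harvest more than on the cutoff. At selected gain loci, lysing immediately after the five-minute pulse makes transient gains undetectable and stable gains weaker. The sites you most want could be discarded as nonresponders, while lasting responders could look slow to start.

After treatment, wash with PBS and leave the cells in drug-free medium for 15 minutes at 37°C. Then lyse with 0.5% SDS and 62.5 µg/ml proteinase K. Handle vehicle dishes identically, and include a spike-in, a negative locus and RNase H controls.

The benefit isn't established for hour-long exposures, so run that arm with and without recovery. Check by potassium/SDS precipitation that recovery brings cleavage complexes near baseline, lengthening it only as needed. Avoid ranking sites on small differences, as hybrids may grow during washout and distort the original gain.

Shortlist a site as transient if it has a reproducible, RNase H-sensitive gain after the short pulse plus recovery, but none in either 60-minute harvest. Put early gains that persist on the comparison list.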